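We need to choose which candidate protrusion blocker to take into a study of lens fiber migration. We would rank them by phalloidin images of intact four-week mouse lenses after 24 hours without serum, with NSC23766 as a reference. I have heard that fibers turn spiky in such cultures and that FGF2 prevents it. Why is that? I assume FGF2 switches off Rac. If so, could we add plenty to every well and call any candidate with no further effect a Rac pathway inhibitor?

The effect is real. Under those conditions, equatorial fibers lose their hexagonal bases and grow extra protrusions, which depend on Rac. FGF2 suppresses them at only 1 ng/mL, along with the normal protrusions of slightly older fibers. At 5–25 ng/mL, suppression is stronger and the tips pack more tightly.

Why it works is unsettled. It may lower Rac activity, but it could instead relieve culture stress or crowd the tips through growth. A candidate with no further effect therefore tells you nothing about its target. With few protrusions left, a good blocker and an inactive compound would look alike. Set up the ranking this way.

1. Prepare M199 with 0.1% BSA in two versions, one without FGF2 and one with 1 ng/mL. Do not use the roughly 100 ng/mL meant for explants.

2. Run every candidate and its matched solvent in both versions for 24 hours, below toxic concentrations. Use NSC23766 at 100 µM against water. With FGF2, fibers may look abnormal at around 200 µM, although that boundary is loose. The working dose should neither shorten young fibers nor move their nuclei apically.

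3. Fix additional lenses immediately after dissection, and stain all groups together.

4. Compare vehicle and fresh lenses by zone. Fresh fibers anchored at the fulcrum have smooth hexagonal bases, and posterior lamellipodia begin in those just detached. If the FGF2 controls still have spikes among the hexagons, try fresh stock or a higher dose first. If lamellipodia needed for your migration work are absent, try a lower dose.

5. Measure protrusion reduction in the FGF2-free pairs, where it cannot be masked. Use the FGF2 pairs to see what each candidate does to young fibers of near-normal shape.

Take forward the candidate that most clearly reduces protrusions without FGF2 and leaves the youngest fibers healthy with it.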